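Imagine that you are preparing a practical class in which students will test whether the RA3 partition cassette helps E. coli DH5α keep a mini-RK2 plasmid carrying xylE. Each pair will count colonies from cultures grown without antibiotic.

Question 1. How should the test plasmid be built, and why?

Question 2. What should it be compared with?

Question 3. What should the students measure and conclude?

Answer 1. Include lacIq in the backbone and set the intact cassette between symmetric lac operators, with the origin, replication genes, marker and xylE outside. Supplying the cassette and operators alone would teach the class that RA3 does nothing, since only about a tenth of cells would keep the plasmid through 20 generations, much as with no cassette. With lacIq, expect about two thirds.

Answer 2. Use the same lacIq vector minus the cassette, and verify that it is rapidly lost. Mini-RK2 can otherwise be too stable to reveal any benefit. A trimmed version with korA and korB, no incC, and a weakened trfA promoter is suitably unstable, whereas weakening the promoter by itself won't do.

Answer 3. Students should grow both strains without IPTG and plate after 0, 20 and 40 unselected generations. A spray of 10 mM catechol turns plasmid-bearing colonies yellow, so retention is yellow colonies over total colonies. When the test plasmid clearly outlasts the control, they should conclude that the cassette works.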